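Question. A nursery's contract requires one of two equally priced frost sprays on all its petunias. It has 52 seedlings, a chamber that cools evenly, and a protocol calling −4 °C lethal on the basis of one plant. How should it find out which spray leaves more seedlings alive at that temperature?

Model answer. Cold spots are the obvious worry, but this chamber cools evenly.

The protocol invites us to take untreated survival as zero, and a wrongly fixed quantity distorts whatever is estimated from it. Similarly, assuming that a protein unfolds in one step can exaggerate a stability gain, probably because local changes get counted as global. Here, plants that would have lived anyway could inflate either spray's apparent benefit over nothing.

However, the contract rules out using nothing, and the difference between the sprays involves no assumed baseline. One dead plant doesn't establish lethality, but this choice needs no untreated group. Randomise 26 seedlings to each spray, enough to distinguish about 90% survival from 50%, chill them together, and compare the counts with a two-sided Fisher's exact test.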